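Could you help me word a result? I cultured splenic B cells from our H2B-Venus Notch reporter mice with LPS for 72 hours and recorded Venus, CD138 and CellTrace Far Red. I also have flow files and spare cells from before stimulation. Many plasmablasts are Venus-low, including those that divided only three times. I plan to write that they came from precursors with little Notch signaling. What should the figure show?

Hold that claim, because division alone may not explain Venus loss. Within each dye peak, bin cells by CD138 and plot the percentage that are Venus-low. Expect it to climb with differentiation despite equal division. Show your starting marginal zone histogram too. Typically about half those cells are already dim despite high Hes1, and they appear especially ready to differentiate. Measure Hes1 in sorted bright and dim precursors, then culture them separately. The evidence is correlative, and this will help distinguish extra reporter loss from preferential differentiation of dim founders.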